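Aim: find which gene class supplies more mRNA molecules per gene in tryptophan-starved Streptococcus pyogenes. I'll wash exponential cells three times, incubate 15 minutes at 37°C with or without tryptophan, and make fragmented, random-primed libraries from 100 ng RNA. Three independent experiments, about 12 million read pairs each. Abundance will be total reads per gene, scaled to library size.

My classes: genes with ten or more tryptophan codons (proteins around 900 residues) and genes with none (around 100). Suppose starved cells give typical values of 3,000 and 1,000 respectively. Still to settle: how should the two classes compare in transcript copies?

I need to work out what a read represents here. In a fragmented, random-primed library, a longer transcript yields more fragments, so reads per gene scale roughly with copy number multiplied by length. Scaling to library size corrects sequencing depth but leaves that length factor in place.

Is it large enough to change the ranking? The tryptophan-rich class has three times the reads, so a length difference above threefold would reverse it. Proteins of 900 and 100 residues correspond to coding sequences of about 2,700 and 300 nucleotides, a ninefold difference. Dividing 3,000 by 2.7 kb gives me about 1,100 per kilobase, whereas 1,000 divided by 0.3 kb gives about 3,300.

I also wonder whether purification and size selection could under-recover the short messages. That is possible for small monocistronic transcripts, though less so for genes within operons. Any such loss would mean I am underestimating the short class, so it would not restore the original ranking.

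Would length similarly distort half-lives, if I later tried to explain the difference through stability? It would not, because a gene's constant length factor cancels when I follow its fractional decline over time. It matters here because I am comparing amounts between different genes.

I therefore expect the genes with no tryptophan codons to supply roughly three times as many transcript copies per gene, despite having a third of the reads. I would replace total reads with TPM or another effective-length-corrected measure, calculated for each gene before summarising the classes. To learn whether starvation caused any of that difference, I would compare each gene with itself in the tryptophan-fed cultures.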